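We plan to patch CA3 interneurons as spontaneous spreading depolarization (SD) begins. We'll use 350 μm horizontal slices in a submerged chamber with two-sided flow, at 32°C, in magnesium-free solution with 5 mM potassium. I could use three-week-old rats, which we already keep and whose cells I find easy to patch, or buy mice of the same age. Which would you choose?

You are treating two sources of tissue as interchangeable in an experiment that depends on a whole network tipping over by itself. Cells can look much alike under a pipette while the networks that contain them respond quite differently to the same push. Ease of recording helps only once you know that the event will come.

With your rats, it probably won't. Roughly 75% of submerged rat slices give seizure-like events, but SD is rare or absent, and being three weeks old doesn't rescue it. Because both events open with similar bursts, you could hold cell after cell through what looks like the start of SD and never capture one. A mouse slice may include more of the circuit at a given thickness, although that remains a suggestion.

Buy the mice. In this medium, the species and the chamber are the main things that determine whether you see SD. Keep 5–7 mL/min running above and below, which gives it in about 80% of mouse slices. Don't move them onto a coverslip for steadier patching, because with flow only on top you should expect about 20%.

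Put a DC field electrode in CA3 near your cell and continue for the full hour, timing your patch around a first event at roughly 35 minutes. Look for a field shift near −3 mV, against about −0.7 mV for a seizure-like event, and confirm SD by its slow optical spread.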